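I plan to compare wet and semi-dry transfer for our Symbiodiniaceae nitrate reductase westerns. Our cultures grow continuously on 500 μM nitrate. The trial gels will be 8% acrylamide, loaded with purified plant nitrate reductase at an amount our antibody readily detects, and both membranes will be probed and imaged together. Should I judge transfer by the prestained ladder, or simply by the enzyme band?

Unequal exposure often spoils these comparisons, but developing the membranes together takes care of it.

You would be treating a weak band as a technical fault, which is unsafe whenever living cells decide how much target enters the lane. Symbiodiniaceae growing steadily on nitrate can leave a perfect blot blank, probably because they assimilate with very little enzyme. They need starvation and a few lit hours of nitrate to give a dependable band.

Your trial lanes, though, contain purified protein, so the pipette fixes the amount and the cultures have no influence. Go by the enzyme band, which reports on the protein itself. Load equal amounts in replicate lanes and choose the transfer giving the stronger, more even signal.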